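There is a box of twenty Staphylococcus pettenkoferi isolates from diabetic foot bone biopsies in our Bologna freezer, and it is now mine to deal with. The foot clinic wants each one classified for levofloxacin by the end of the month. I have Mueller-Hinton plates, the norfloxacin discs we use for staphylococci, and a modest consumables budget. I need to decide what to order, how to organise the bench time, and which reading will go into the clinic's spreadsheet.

The natural first move is to screen all twenty with norfloxacin and clear those reaching 17 mm. That risks giving the clinic false reassurance, since levofloxacin-resistant S. pettenkoferi can pass. Zones in this species are typically about 36 mm, and resistant isolates can still reach the low to mid 20s. This is known for European clinical isolates with Bio-Rad discs, and I will assume it holds whichever brand we stock.

Could I economise by following up only the smaller passing zones? They are a warning, but choosing by diameter is unvalidated. The budget has to cover twenty levofloxacin MICs.

I will confirm the species by MALDI-TOF and subculture twice on trypticase soy agar with 5% sheep blood, at 37°C for 48 hours. From a 0.5 McFarland suspension in 0.9% NaCl, I will run broth microdilution beside the discs and note each diameter.

The spreadsheet gets the MIC category for every isolate: resistant above 1 mg/L, and susceptible at increased exposure above 0.001 up to 1 mg/L.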